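# Removing co-captured species in immunomagnetic isolation of bacteria

When you isolate one bacterial species from a community with an antibody and magnetic beads, other species can come along, even if the antibody strongly prefers the target. This happens when Lactobacillus acidophilus is captured from defined mixtures or spiked faecal microbiota with a polyclonal antibody against its S-layer protein. After ordinary column washing, the eluate holds other live species, on the order of 1% of the target's colony count on MRS agar, which misses many gut bacteria. Treating the eluate as pure would attribute their genes or activities to the target.

A warm trypsin-EDTA step before the column reduces this carry-over. The contaminants probably adhere to the target through surface proteins that trypsin digests, although they could instead stick to the beads or column, or bind the antibody weakly. The step also adds a warm incubation and replaces a serum-containing buffer, so copy the whole treatment before varying its parts.

For L. acidophilus, label with allophycocyanin (APC)-conjugated antibody and wash off the excess. Bind anti-APC magnetic particles, and wash in magnetic separation buffer at 13,000 × g for 5 minutes. Resuspend in 0.25% (w/v) trypsin-EDTA, incubate for 15 minutes at 37 °C, then load the column. The target cells remain fluorescent and are still captured, with few escaping into the flow-through.

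Expect a nearly pure eluate from a defined mixture, and a cleaner but still mixed one from faecal material. Faecal eluates score about 95% target by flow cytometry, but sequencing may indicate much lower purity. Examine both fractions by cytometry, and also check the eluate by plating and 16S sequencing.

This works for cultured L. acidophilus making up about a tenth of the community. Don't assume that it carries over to rare or native targets, other antibodies or beads, or more trypsin-sensitive antigens. For a new target, split one labelled sample, run it with and without the treatment, and compare purity and recovery, plus viability or surface proteins if you need them intact. To locate the carry-over, separate the community with and without the target, omitting trypsin. Similar contaminant counts point to the antibody, beads or column, while far more with the target supports attachment or trapping in target clumps.

Ordinary separation is still right if you only want to deplete the target (traces can remain) and can lose some other cells, or if you will restreak and identify colonies anyway. When an L. acidophilus eluate must itself be clean, use the trypsin-EDTA step and verify purity. For another target, keep the step if purity improves and recovery holds.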